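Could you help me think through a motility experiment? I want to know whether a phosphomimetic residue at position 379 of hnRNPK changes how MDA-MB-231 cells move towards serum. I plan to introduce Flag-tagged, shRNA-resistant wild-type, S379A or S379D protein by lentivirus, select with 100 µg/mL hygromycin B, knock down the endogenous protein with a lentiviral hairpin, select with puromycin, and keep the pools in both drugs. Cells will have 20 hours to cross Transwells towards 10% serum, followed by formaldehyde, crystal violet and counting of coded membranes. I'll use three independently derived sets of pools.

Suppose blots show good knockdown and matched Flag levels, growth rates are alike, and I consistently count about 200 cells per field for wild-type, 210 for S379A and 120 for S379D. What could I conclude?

Let's put the three pools side by side and see what differs. All carry a Flag tag, have been through two infections and live in two antibiotics. That treatment could shift their motility away from that of parental cells, but we are comparing them with each other. To create the gap, it would have to cost S379D about 40% of its migration while sparing both other variants. With matched expression and good knockdown, we have little reason to expect that, and chance selection of slow cells is unlikely to recur in three independent sets of pools.

Could the difference come from cell number? We would need about a 1.7-fold growth advantage within 20 hours, which the similar growth rates rule out.

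So we can conclude that S379D reduces Transwell migration towards serum by about 40% relative to wild-type hnRNPK in these cells. S379A behaves like wild-type, since 210 against 200 is a negligible difference, so phosphorylation at this site appears unnecessary for migration under these conditions. The pattern is consistent with phosphorylation restraining migration, although what we have directly shown is the effect of the aspartate substitution.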